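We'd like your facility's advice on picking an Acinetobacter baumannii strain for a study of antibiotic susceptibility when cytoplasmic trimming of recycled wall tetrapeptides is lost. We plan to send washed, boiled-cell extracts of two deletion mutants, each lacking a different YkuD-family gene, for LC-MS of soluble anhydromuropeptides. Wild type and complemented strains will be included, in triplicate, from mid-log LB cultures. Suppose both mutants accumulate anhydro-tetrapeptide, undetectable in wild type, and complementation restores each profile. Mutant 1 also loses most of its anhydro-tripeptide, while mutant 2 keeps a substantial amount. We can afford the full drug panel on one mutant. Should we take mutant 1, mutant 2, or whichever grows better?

A growing Gram-negative cell can turn over tens of percent of its wall each generation, while the soluble intermediates amount to only a small fraction of that material. The measured pools therefore reflect a large flux passing through a small reservoir, and a minor input can sustain a substantial peak.

Most stems released from the wall are tetrapeptides, but some are already tripeptides, produced by periplasmic L,D-transpeptidase or carboxypeptidase activity and by cleavage of 3–3 cross-links. These enter recycling without needing cytoplasmic trimming. Even if they represent only a tenth of the flux, they could maintain plenty of anhydro-tripeptide, particularly if accumulated tetrapeptide competes for the amidase that clears both. Mutant 2 is therefore compatible with complete loss of the cytoplasmic enzyme.

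Conversely, deleting a periplasmic YkuD protein could remove that tripeptide supply and send more tetrapeptide into recycling, giving the profile of mutant 1. The rise from an undetectable background need not represent much material, and boiling whole cells mixes periplasmic and cytoplasmic contents. Choosing mutant 1 because substrate rises and product falls thus risks spending the panel on a wall-remodelling defect. That choice would be right if cytoplasmic trimming supplied most of the tripeptide pool, but these measurements do not establish its share.

Complementation makes polarity and secondary mutations unlikely, and matched triplicates address culture variation, but neither locates the enzyme. Growth is no better a guide, because losing the intended activity could itself impair the wall and slow the strain.

What separates the candidates is their compartment, which can be predicted from the two protein sequences in minutes. Examine both for a signal peptide, lipoprotein signal or membrane anchor, and take the mutant whose missing protein has none, even if it retains tripeptide or grows worse. Mutant 2 is the provisional expectation, since a cytoplasmic block should leave the wall's tripeptide supply intact, but it should yield to mutant 1 if the sequences point that way. If they fail to distinguish the proteins, hold the panel until fractionation identifies the cytoplasmic one.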